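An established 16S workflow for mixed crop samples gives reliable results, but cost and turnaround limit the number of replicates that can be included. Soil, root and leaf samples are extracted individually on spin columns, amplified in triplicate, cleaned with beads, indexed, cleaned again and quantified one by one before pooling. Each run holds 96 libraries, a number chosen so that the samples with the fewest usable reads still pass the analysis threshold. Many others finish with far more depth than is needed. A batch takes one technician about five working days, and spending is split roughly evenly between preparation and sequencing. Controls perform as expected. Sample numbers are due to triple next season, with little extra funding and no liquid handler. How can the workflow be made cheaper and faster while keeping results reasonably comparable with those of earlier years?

The biggest saving is likely to come from evening out usable depth so that more libraries fit on each run. First check old runs by sample type. If the weakest samples are leaves and roots dominated by chloroplast or mitochondrial reads, as is likely, block whichever organelles appear by adding PNA clamps to the first PCR. Start at 0.5 to 1 µM each, with a 10 second step at 75 to 78 °C before primer annealing, and check the match to each crop. Host-matched oligos with a 3′ C3 spacer to prevent extension cost less, but need tuning and may block less completely. Gains vary with tissue and primers, so measure them for each crop. Host-avoiding primers such as 799F are also cheap, but would compromise comparability. If raw read counts are low instead, look at inhibition and pooling accuracy.

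Then pool soil, root and leaf libraries separately and combine them according to the raw reads each type needs, which is at least your threshold divided by its lowest usable fraction. Running 192 to 288 libraries may be realistic, given enough unique dual indexes, but confirm this with pilot yields. A provider's higher-output run at the same read length is the fallback.

At the bench, replace triplicate PCRs with one 25 µL reaction, since triplicates add little when template is plentiful. Replace the first bead cleanup with an enzymatic cleanup or roughly tenfold dilution. After indexing, use normalization plates or a plate-based fluorescence assay, then bead-clean each pool once. Multichannel pipettes and pre-aliquoted index plates make all this manageable by hand.

Extraction is the change most likely to shift profiles, so move to the 96-well version of the current chemistry and match the bead beating as closely as possible. Magnetic beads are a good alternative if there is no deep-well plate centrifuge. Keep the primers, polymerase and cycle number, with blanks and a mock community on every plate.

Before the season, run about 30 samples spanning the crops and sample types through both workflows, including some with and without blockers, which can suppress a few bacteria. Accept the changes if method differences are small beside the biological effects of interest, and include a few archived extracts in every run to track drift.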